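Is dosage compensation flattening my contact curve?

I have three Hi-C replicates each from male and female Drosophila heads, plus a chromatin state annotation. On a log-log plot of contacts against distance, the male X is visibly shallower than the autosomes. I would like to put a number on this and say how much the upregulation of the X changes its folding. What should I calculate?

Best answer: In fly somatic cells, two-copy chromosomes lie paired with their homologs, so you are comparing a lone fibre with doubled ones. Simulations predict that unpairing alone makes decay shallower, probably because the single fibre is more flexible and reaches distant sites more often. You need a pairing control before crediting upregulation.

First, measure the shift.

1. Downsample raw cis counts to equal coverage across the compared regions. Balance each chromosome separately, leaving out the first two diagonals. This fixes depth only.
2. With 25 kb bins, take the median at each separation and fit log P = a + b log s over 50–375 kb, checking that this range looks linear.
3. Compare the X-minus-autosome slope difference with differences among autosomes and with the female X. Repeat across replicates and a second normalization. Expect the male X to be roughly 0.1 less negative.

Then estimate what pairing contributes.

4. Build self-avoiding, semiflexible copolymers from 10 kb beads labelled with your states. Start with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and 0.009 bp/nm³ density.
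5. For the paired run, start homologs together and tether about 100% of active, 75% of Polycomb and 50% of other beads.
6. For the unpaired run, start them apart without tethers, change nothing else, and rerun the dynamics. This step matters most. Merely deleting inter-homolog contacts keeps the paired shape and predicts a steeper curve, which is the opposite direction.
7. Sample a few hundred trajectories per condition, count contacts within 160 nm, and fit as above.
8. Split simulated and measured curves by state. Active chromatin decays slowly even when paired, whereas simulated unpairing shifts all states similarly. A shift that includes inactive chromatin is therefore consistent with lost pairing.

Treat the split as approximate, because the pairing-only effect comes from one model and the flexibility is inferred.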